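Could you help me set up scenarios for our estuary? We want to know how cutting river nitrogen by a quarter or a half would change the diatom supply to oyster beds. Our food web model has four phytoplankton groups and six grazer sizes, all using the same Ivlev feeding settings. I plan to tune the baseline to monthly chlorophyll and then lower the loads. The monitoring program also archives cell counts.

Convert those counts to carbon and check the baseline group by group before lowering any loads. A chlorophyll fit cannot show whether the oysters' diatoms are there. In at least one coastal upwelling model, giving all grazers the same low-prey refuge keeps diatoms at the bottom of the ranking, even with a high common threshold. Tying thresholds to grazer size puts them on top near shore. An estuary may respond differently, so treat this as a test.

If your diatoms look right, keep your settings. If they are too sparse, set T = 0.012·V^0.27 mmol C/m³ for each grazer of volume V in µm³. Replace just the saturation and refuge factors with X/(X + k)·(1 − exp(−ΛX)). Here X is preference-weighted total prey minus T, floored at zero, k is the half-saturation constant, and Λ is 1 m³/mmol C.

Repeat the baseline with that single change. Set both versions against monitoring data for diatoms, chlorophyll, grazer sizes and the zooplankton-to-phytoplankton carbon ratio, anticipating few large grazers. If diatoms return and the rest is adequate for an oyster study, run both nitrogen cuts with the new thresholds.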